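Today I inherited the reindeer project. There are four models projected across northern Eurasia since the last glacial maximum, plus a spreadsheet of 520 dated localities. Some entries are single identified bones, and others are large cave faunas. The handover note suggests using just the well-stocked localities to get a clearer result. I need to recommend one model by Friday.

I need to see where those localities fall. If rich faunas, including reindeer-free ones, favour predicted-suitable cells, trimming costs me easy true negatives and hides missed presences. Specificity, true skill statistic and AUC could sink while sensitivity and precision improve.

That tendency is only provisionally established, so I'll compare rich and poor localities' predicted-suitable shares, taking presences and absences separately. With thresholds frozen from modern data, I'll score everything, then step the minimum towards ten species until either class thins out. I'm looking for a model that keeps its lead across cutoffs, even if every AUC drops.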